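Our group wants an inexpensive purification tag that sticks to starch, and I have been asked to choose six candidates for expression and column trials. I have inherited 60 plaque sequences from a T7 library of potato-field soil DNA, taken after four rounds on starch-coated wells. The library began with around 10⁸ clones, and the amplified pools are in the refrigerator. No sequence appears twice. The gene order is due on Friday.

Before ranking these inserts, I need a reason to think any of them binds. Selection on a glycan may gain only about 15-fold per round. Four rounds would lift a clone from 10⁻⁸ to roughly one in 2,000, which 60 picks would miss about 97% of the time. I could easily spend the budget building columns around background proteins.

The required number of rounds is log(target odds / starting odds) / log(E), where a fraction f has odds f/(1−f) and E is the net gain. With E at 10–15, a 10% share needs six or seven. I will postpone the order and carry the stored pool through round eight, eluting with competing sugar and saving each stage.

I have little evidence for E on starch, so I will also follow known-binder dilutions in insertless phage by plaque PCR, down to 10⁻⁸.

Candidates will come from inserts that recur by size and sequence. Only those whose purified proteins bind starch will advance to columns. I should warn the group that fewer than six may survive.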